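Until enough time has passed, a slow process and a failed one give the same reading. Deadlines taken from fast examples therefore undercount what works.

Consider leaves engineered to make the plastic PHB in their cytosol. Harvested when fluorescent marker proteins peak, around day four, they can seem to make none, probably because polymer accumulates gradually. With a second gene delivery and a harvest on day thirteen, the same constructs yield measurable plastic.

**Exercise**

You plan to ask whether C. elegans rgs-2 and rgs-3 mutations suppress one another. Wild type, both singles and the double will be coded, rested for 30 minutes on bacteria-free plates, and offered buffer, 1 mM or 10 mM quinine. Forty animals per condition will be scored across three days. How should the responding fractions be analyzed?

**Solution**

The rest period is your harvest date, and the double mutant is your slow product. It will score poorly beside two hypersensitive singles, so an analysis of these fractions will suggest suppression.

In fact, all three mutants move from apparent insensitivity to hypersensitivity, on different schedules. The singles arrive by 30 minutes off food. The double matches them at 1 mM by about 45, and avoids 10 mM normally by about 60.

First expand the design to 10, 30, 45 and 60 minutes, using separate animals of all four genotypes. Because wild-type avoidance falls with hunger, subtract its fraction at each dose and time. Plot the differences, test for a genotype-by-time interaction, and compare entire curves before claiming suppression.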